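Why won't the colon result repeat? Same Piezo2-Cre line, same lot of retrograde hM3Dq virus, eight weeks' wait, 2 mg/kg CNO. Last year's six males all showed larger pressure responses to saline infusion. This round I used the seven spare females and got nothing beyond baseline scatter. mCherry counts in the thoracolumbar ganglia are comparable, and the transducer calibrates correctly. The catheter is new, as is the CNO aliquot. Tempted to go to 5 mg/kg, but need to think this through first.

Sex is my first suspect. Activating Piezo2 colonic afferents can sensitize males while doing little in females, even with good expression, so this null may be real. I shouldn't go to 5 mg/kg, since 2 worked before and more invites clozapine effects. Still, that sex difference isn't firmly established, and my catheter and aliquot changed too.

The catheter is the quickest to check, because transducer calibration won't reveal a leak, bubble or softer tubing. I'll pressure-test the whole line, match the old dimensions and insertion depth, check for leakage at the anus, and compare baseline curves with last year's.

Next I'll make fresh CNO and test it against the current aliquot, using DRG c-Fos or calcium imaging, since mCherry only shows expression.

If both pass, I'll run females alongside males as positive controls, blinded, with vehicle and estrous staging, and test the sex by treatment interaction. If only males respond, that supports sex, though seven females can't exclude a modest effect. If neither does, I'll check lumbosacral labeling and revisit last year's result.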